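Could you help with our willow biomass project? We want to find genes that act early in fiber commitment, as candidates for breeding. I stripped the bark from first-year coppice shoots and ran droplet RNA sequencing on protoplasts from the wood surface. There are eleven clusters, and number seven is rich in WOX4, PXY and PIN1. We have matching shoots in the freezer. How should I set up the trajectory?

The usual choice would be to root it in cluster seven and confirm with in situ hybridization, but both steps can mistake rays for progenitors. Stripping bark takes most initials away. In poplar, ray parenchyma expresses those same genes and passes through the youngest xylem, where its signal looks cambial. Your "early" candidates could therefore be genes of differentiating rays.

First, use the frozen shoots to laser-capture and sequence three replicates each of fibers, vessels and rays. Cut fibers from cross sections and the others from tangential sections, keeping to the center for rays to avoid overlapping fibers.

Next, correlate all eleven clusters with these whole transcriptomes and count shared enriched genes (at least twofold, adjusted P below 0.05). Accept labels supported both ways.

Only then search the leftover clusters for separate ray and fusiform origins, and draw candidates from the proposed fusiform-to-fiber path.

Findings vary among labs, and willow need not follow poplar. Test whether seven actually matches your ray reference and expresses photosynthesis genes before relabeling it.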